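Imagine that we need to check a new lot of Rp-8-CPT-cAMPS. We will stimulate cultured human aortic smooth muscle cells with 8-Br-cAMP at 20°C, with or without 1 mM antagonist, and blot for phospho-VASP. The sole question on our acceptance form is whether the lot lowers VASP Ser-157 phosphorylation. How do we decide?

You would need care if you were using these bands to forecast Ca2+ suppression, because in these cells the antagonist can remove evoked phosphorylation and leave maximal suppression intact. But look at the form. It asks about phosphorylation itself, which is exactly what the blot measures. No downstream response is being inferred.

So proceed in the ordinary way. Keep exposures within the linear range, normalize phospho-Ser-157 to total VASP, and compare antagonist with vehicle across replicates. If the stimulated signal is reliably lower, answer yes and accept the lot.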